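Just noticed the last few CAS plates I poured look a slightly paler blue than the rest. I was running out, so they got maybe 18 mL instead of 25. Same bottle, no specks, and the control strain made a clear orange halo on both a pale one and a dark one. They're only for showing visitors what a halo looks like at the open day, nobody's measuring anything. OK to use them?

Yes, use them. At 18 mL the agar is a little over a quarter thinner, so it looks paler, and your control has already shown that the plates work.

Thin plates dry out sooner, so keep them bagged and upside down in the fridge until you need them. Spot the strain as far ahead as it took your control to give a good halo, then refrigerate the plates once they look right, since the orange can spread further in thin agar. On the day, seal the lids and show them on white paper beside an uninoculated pale plate, so visitors can see the change.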